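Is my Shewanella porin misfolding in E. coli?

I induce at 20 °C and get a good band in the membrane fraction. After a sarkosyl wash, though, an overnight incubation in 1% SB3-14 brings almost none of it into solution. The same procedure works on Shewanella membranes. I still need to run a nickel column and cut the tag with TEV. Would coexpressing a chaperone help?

You can't tell yet. Put that same SB3-14 straight onto fresh total membranes, alongside your usual preparation, and blot matched amounts of the wash, supernatants and pellets. Sarkosyl can strand a porin expressed in E. coli even when the native version comes through fine. If skipping it frees yours, you may need no chaperone. I know of this for just one protein, hence the side-by-side check. Add a tube with 5% Elugent and test digestion in both detergents, as TEV may not cut in SB3-14.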